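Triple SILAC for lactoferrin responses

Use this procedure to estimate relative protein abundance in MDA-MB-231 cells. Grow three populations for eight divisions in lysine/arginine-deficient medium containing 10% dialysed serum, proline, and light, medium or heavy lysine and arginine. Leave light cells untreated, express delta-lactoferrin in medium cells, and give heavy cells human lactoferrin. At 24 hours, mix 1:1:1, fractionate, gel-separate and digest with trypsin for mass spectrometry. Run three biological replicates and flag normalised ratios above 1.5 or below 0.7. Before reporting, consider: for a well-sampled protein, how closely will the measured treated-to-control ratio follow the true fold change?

I'll start with the labels, because any unlabelled protein left in the medium or heavy cells will be counted as control. Eight divisions dilute the original protein to 1/256, or about 0.4%, and turnover lowers it further. Dialysed serum contributes little free lysine or arginine. Even at 98% incorporation, a true doubling in both treated populations would read as 1.96 divided by 1.08, or about 1.8, and normalisation would bring it to roughly 1.9. Incorporation would have to be far poorer to hide that change.

Labelled arginine can also become proline, diverting signal from proline-containing peptides, but the added proline suppresses that route. Dialysed serum is common to all three cultures. After mixing, the isotopic forms share the same tubes, fractions, gel and trypsin, so handling losses affect them together, and normalisation corrects small mixing errors.

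The added lactoferrin is itself unlabelled protein. Whatever binds to or enters the heavy cells will appear in the light channel, including peptides shared with delta-lactoferrin. That makes lactoferrin's own ratio uninterpretable, but it does not alter the ratios of other cellular proteins. I would exclude it along with the usual serum and keratin contaminants.

For a well-sampled cellular protein, I expect the measured ratio to follow the true fold change closely, to within roughly 10–20%. A doubling should read around 1.8–2.2 and a halving around 0.45–0.55. Very large increases may be somewhat compressed, and borderline changes may fall on either side of a cutoff, but the procedure and its 1.5 and 0.7 thresholds are reasonable as written.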